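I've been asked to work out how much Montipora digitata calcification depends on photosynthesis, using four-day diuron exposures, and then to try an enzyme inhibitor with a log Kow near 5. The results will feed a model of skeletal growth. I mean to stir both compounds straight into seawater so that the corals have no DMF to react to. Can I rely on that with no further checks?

For removing the solvent response, yes. It is worth removing, too. DMF makes at least one clone of this species throw out mesenterial filaments, probably below the usual 100 µL/L, while survival, tissue, colour and Fv/Fm look normal for 96 h at 15 times as much.

For preparing diuron, yes again. I'll stir 50 mg/L in seawater at 26.5 ± 1.5 °C for at least 48 h, allow an hour or more for settling, dilute from the central 80%, and renew at 48 h. I still have to assay new and spent water, because actual exposure can be far from nominal and cannot exceed solubility.

I can't assume the same for the second inhibitor, as the recipe hasn't been demonstrated beyond log Kow 3.6. If it won't hold a useful concentration, I'll need low, matched DMF, with solvent and seawater controls. I would then score ejection under the stereomicroscope at 96 h in six fragments per group.

I'll go ahead with solvent-free diuron and test the other compound's dissolution before committing corals to it.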